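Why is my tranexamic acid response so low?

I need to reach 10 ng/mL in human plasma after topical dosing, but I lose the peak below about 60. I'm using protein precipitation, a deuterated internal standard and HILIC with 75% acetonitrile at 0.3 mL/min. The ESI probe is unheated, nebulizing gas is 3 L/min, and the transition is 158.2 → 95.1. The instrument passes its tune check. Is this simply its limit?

Probably not. Scan an on-column standard and look for 199.3, which is [M+ACN+H]⁺. Your gas setting and LC flow both favor that adduct, and 158.2 can disappear while the combined signal climbs. Vary each while watching both ions. Even maximum drying may leave the adduct on top.

If so, quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2. Both are more selective than solvent loss. Start with 75% acetonitrile containing 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C. Keep those steady, and use area ratios to your deuterated standard's adduct to offset variable formation.

You might get a limit around sixfold lower than with 158.2, although that expectation rests on signal-to-noise estimates from one instrument model. Calibrate down to 10 ng/mL and demonstrate ±20% accuracy and a CV no higher than 20% there. At higher levels, cross-check slopes, matrix factors and subject concentrations against 158.2.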